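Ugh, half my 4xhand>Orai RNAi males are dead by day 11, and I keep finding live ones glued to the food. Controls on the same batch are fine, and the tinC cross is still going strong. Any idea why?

My best guess is that damaged wings are trapping them. With healthy controls on the same batch, food alone won't explain it. I'd check these in order:

1. Orai knockdown with 4xhand can blister or tear wings, probably because this driver, unlike tinC, is active in the wing hearts that pump hemolymph through them. Inspect day-old males. Next batch, cut both wings near the hinge under brief CO2 on eclosion day, including controls and normal-looking flies, and keep winged groups alongside. If wings are responsible, the survival gap should shrink toward tinC's, though a real cardiac deficit will likely remain.
2. They may be sick before they stick, from knockdown in pericardial nephrocytes or gut muscle. Look for bloating and poor climbing, check expression with UAS-GFP, and try Dot-GAL4 to test the nephrocytes.
3. The cardiac knockdown may simply be stronger or earlier with 4xhand. Record hearts from both crosses around day five. Similar or better function with 4xhand argues against this.

For now, move survivors onto fresh food with a dry surface, about ten per vial, lay the vials sideways with a strip of filter paper, and flip every two days. Treat controls identically and log stuck flies separately.

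If clipped flies still die well before tinC flies, add tub-GAL80ts, rear at 18°C and shift adults to 29°C to bypass developmental defects. Confirm with a second Orai hairpin, and rely on tinC for any claim about cardiac effects on survival, since winged 4xhand flies can greatly exaggerate them.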